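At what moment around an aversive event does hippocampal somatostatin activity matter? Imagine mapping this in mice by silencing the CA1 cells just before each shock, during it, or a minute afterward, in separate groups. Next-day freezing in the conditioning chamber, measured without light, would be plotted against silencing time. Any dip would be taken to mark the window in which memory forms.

Reading a dip as failed formation could mislabel a group that did store fear. The correction follows in three steps.

First, silencing these cells during shocks leaves mice with an association that repeated silencing evokes. Changing the timing can therefore change what triggers fear, while the proposed curve measures only the chamber's effect.

Second, detecting that association requires restoring the silencing. At about 24 hours, apply the training light settings for 5 minutes off, 3 on and 2 off. Define D as percent freezing under light minus percent freezing in the 2 minutes before it.

Third, natural recall can mask D in the conditioning chamber, while a novel chamber would miss fear that also requires the original surroundings. Measure both, in counterbalanced order. Since labs obtain different results, determine D yourself at every timing, alongside fluorophore-only mice, opsin mice shocked without light and a pre-training light test.

Mark a timing as leaving stored fear wherever D is positive, reversible and absent from those controls. Mark a dip as consistent with impaired formation or consolidation only where neither chamber shows a rise, silencing worked and controls learned.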